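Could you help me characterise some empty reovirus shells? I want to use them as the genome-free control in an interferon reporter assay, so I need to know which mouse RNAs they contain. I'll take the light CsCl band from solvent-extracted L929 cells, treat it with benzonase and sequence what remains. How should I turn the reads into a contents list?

People usually count everything that survives benzonase as contents, but this purification delivers host RNA even from uninfected cells, where no shells exist. Plentiful rRNA therefore would not prove that yours hold ribosomes.

Carry the same number of uninfected cells through every step, sample their gradient where your band sits, and sequence replicates of both. Look for transcripts enriched in the band, accepting that RNA captured at random may not stand out. Put those on your list as candidate contents, and record the remainder as "detected in the preparation".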